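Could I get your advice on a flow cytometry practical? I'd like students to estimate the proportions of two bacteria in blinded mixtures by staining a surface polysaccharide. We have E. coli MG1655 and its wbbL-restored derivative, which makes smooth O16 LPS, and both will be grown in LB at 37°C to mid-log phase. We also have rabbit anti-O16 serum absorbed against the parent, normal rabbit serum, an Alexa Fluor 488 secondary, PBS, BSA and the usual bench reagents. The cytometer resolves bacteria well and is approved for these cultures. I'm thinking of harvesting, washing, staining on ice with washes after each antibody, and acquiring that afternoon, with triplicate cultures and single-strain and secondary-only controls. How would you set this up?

Your strains should separate well by fluorescence, but the antiserum could distort the counts. Antibodies that label O16 can also bridge neighboring cells, which is how O typing by agglutination works. A clump of ten smooth cells registers as one event, or is gated out, while MG1655 cells are still counted singly. Students could therefore get convincing plots that underestimate the O16 fraction. If positive cells averaged just two per event, a 50:50 mixture would read as 33% positive. I think this is a substantial risk, especially with repeated pelleting and a bivalent secondary, though its size depends on your serum and cell density. Your single-strain controls would still read close to 0% and 100%.

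The serum may also contain complement, to which rough MG1655 is particularly vulnerable, but dilution and staining on ice should make lysis negligible. Antibodies against shared surface antigens should largely have been removed by absorption, and your stained parent will show any remainder. BSA is unlikely to support meaningful growth in cold PBS, so the proportions should hold for the afternoon without fixation.

I would keep your workflow, but choose the serum dilution in one rehearsal. Count each washed strain unstained on the cytometer, prepare a 50:50 mixture at about 10 million cells per mL in filtered PBS with 1% BSA, and try twofold serum dilutions from 1:100 to 1:6,400. Stain for thirty minutes on ice with each antibody, washing as the students will. Choose the most dilute serum that clearly separates the populations and returns 45–55% positive without a tail of high scatter or pulse width. Then use that dilution and cell density for the blinded mixtures, with your triplicate cultures and planned controls.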